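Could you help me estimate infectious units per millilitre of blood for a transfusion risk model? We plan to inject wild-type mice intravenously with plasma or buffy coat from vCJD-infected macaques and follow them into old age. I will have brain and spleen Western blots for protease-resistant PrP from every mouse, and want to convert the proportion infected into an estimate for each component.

Fix the count first. Expect blots to miss over half of neurologically sick recipients, at least some carrying prions. Add clinical scoring, spinal cord PrP immunohistochemistry and blinded brain and cord histology, including healthy survivors and equally old controls given uninfected macaque blood.

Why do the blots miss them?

Some mice have deposits only in the cord, while others have no detectable abnormal PrP. Whether different prion variants or lower doses explain this is unknown.

Treat unexplained signs or lesions alone as suspected disease, and run your model with and without spinal-only, symptom-free and suspected cases.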